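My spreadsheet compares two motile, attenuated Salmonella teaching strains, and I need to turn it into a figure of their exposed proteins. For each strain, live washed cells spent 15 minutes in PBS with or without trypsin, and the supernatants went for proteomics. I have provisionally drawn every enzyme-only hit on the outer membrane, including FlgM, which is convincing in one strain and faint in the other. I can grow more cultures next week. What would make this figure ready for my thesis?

Redraw it using what is already known about each protein. FlgM is a soluble exported regulator, and finding it only with trypsin does not put it on the membrane. The enzyme can alter release or recovery, so secreted proteins may be missing from the very control that was meant to remove them.

1. **Sort the spreadsheet first.** Mark each row surface-anchored, secreted or cytoplasmic without consulting the treatment columns. Then make the comparison, and move enzyme-only secreted hits to a panel headed "Protease-dependent recovery." This is the main correction.
2. **Repeat under mild conditions.** Give washed mid-log cells 2 µg/mL trypsin for 15 minutes at 37°C, with a paired untreated aliquot. Do not substitute concentrated growth medium or a longer incubation for that control, since exported proteins build up in both.
3. **Match the later digestion.** Clear the cells and incubate both liquids with fresh trypsin for roughly 20 hours. Expect FlgM to remain scarce or absent in the control. That makes poor digestion unlikely, but it proves neither surface attachment nor zero secretion.
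4. **Score lysis by strain and treatment.** Plot FlgM against ribosomal proteins and elongation factor Tu. If they move together, leakage may contribute. If they do not, look elsewhere, while keeping FlgM classed as secreted.
5. **Test the mechanism only if your thesis needs it.** Candidates are extra export after flagellar damage, liberation of cell-associated protein, and better recovery of peptides. Blot cells and liquid to follow release, use inactivated enzyme to ask whether cutting matters, and add intact protein to a control before clearing it to measure loss. These are proposals that you would have to validate.

In the legend, avoid treating the faint signal as a difference in exposure, or missing peptides as buried regions, since folded domains may resist cleavage. Evidence for this FlgM behaviour is still slight, so judge consistency across your new cultures as well as across repeat injections.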